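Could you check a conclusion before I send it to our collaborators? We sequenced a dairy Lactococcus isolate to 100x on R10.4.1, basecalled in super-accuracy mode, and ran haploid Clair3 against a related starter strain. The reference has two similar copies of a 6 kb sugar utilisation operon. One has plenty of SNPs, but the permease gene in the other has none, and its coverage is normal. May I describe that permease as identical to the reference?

Not yet. When long repeats carry many variants, reads can align to the wrong copy and dilute a real allele until Clair3 reports nothing. Exchanged reads can leave coverage normal.

1. Locate both copies by aligning the reference to itself. Count differences per 100 bp, including uncalled ones, and compare with the genomic background.
2. Examine base counts throughout both operons. Look for mixtures well above single-copy noise, particularly where one allele matches the other operon.
3. Run Medaka with your basecaller's model. It can recover such variants, although the evidence is thin. Most other callers can share Clair3's blind spot, so their agreement means little.
4. Most importantly, select and count reads extending well into unique sequence beside each operon, ideally on both sides. Confirm that the mixtures vanish, then compare each consensus with the reference. A spanning de novo assembly also works. Persistent mixtures suggest extra copies or a mixed culture.

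Claim identity only if that copy's own reads support it. Until then, tell your collaborators that no variants were called and the permease remains unresolved.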